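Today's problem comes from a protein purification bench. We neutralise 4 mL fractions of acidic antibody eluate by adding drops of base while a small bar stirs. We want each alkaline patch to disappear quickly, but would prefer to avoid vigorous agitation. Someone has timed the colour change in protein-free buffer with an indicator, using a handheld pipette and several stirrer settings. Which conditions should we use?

Before choosing, ask where that hand was. In a few millilitres, a drop released a few centimetres up can disperse some five to eight times sooner than one released at the surface. Doubling the stirring gives more like three to five times. A wandering hand could therefore overwhelm the speed comparison. The falling drop probably plunges into the circulating liquid, although that explanation is unproven, and if circulation is feeble the advantage can vanish. That matters when you hope to stir gently.

So put the pipette in a clamp and build a grid: three distances from the surface, up to about 3.5 cm, by three speeds. At every point, film at least four single additions of equivalent base to acidified indicator, backlit, at 240 frames per second. Follow the standard deviation of normalised green intensity in one fixed region, and read off when it has moved 95% of the way to its final value.

Look for a moderate speed at which raising the pipette helps by more than the scatter. Your buffer and vial may give different ratios from mine. Finally, check antibody recovery and aggregation, since quicker mixing does not guarantee better protein.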